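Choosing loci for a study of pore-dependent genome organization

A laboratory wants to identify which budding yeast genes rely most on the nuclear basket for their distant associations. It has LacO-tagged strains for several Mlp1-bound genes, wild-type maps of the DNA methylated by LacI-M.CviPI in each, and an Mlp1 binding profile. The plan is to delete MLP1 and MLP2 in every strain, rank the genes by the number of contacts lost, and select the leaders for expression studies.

The ranking is meaningful only if the starting maps have comparable sensitivity. An array within about 3 kb of a pore attachment detects several-fold to upwards of tenfold fewer distant contacts than one at 6–9 kb, probably because anchoring limits its excursions. Such a strain has few contacts to lose and will rank low even if its gene depends entirely on the basket. Normalizing to local methylation does not help, since that signal changes little with spacing. Percentage losses are also unstable when based on a handful of contacts.

Settle placement before making the deletions:

1. Determine each array's distance from the nearest Mlp1 peak, upstream or downstream.
2. Rebuild strains as needed to bring all distances to about 7–9 kb.
3. Repeat the wild-type maps, counting interchromosomal contacts and those beyond 30 kb.
4. Delete both genes in these strains and remap against array-free controls of matching genotype.
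5. Report each loss with its starting count and spacing.

This spacing is provisional and untested for other anchors or organisms. Where two genes rank closely, check their order with independent insertions.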